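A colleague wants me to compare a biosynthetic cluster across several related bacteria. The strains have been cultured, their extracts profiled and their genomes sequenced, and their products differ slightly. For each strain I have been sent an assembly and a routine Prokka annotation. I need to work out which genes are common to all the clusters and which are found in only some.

Ordinarily I would feed the Prokka files to antiSMASH, but that can make a conserved gene look lost. Unless told otherwise, Prokka sacrifices a coding sequence whenever it overlaps a predicted RNA, and an unconvincing tRNA on the other strand is enough. antiSMASH leaves existing gene calls alone, even when gene finding is requested. I'll therefore give it every strain's plain assembly with `--genefinding-tool prodigal`, compare those calls, and map the locus tags back afterwards. Anything still missing gets a tblastn search before I connect it to the chemistry.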